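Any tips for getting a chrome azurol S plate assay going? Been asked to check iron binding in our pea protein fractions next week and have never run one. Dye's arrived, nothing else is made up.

I'd use CAS agar without nutrients and load the fractions into punched wells, since you aren't growing anything. Besides the dye, you need HDTMA (CTAB), ferric chloride hexahydrate, PIPES and agar. Use ultrapure water and plastic or acid-washed glass, and pour a trial batch this week.

For a litre, dissolve 60.5 mg CAS in 50 mL water and add 10 mL of 1 mM ferric chloride in 10 mM HCl. Stir this slowly into 72.9 mg HDTMA in 40 mL water to give a dark blue solution. Separately, dissolve 30.2 g PIPES in about 750 mL water by bringing it to pH 6.8 with NaOH, make up to 900 mL and add 15 g agar. Autoclave separately, cool to 50 °C, combine gently and pour. A quarter batch makes about ten plates, which should be kept cold and dark. If they aren't blue, check the pH first.

Punch 6 mm wells and load about 50 µL at matched protein concentrations, starting with 1, 5 and 10 mg/mL. Include 0.1 to 1 mM EDTA or desferrioxamine as a positive control, plus each fraction's buffer. Incubate in a dark, humid box at room temperature, then photograph and measure any orange or purplish halos at 4, 24 and 48 hours.

The main trap with pea is phytate, which follows the protein and binds iron strongly. Phosphate, citrate and EDTA also give positives. Dialyse intact proteins into dilute PIPES, and measure phytate in your best fractions because some stays bound.

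A missing halo doesn't rule out binding, as pea globulins diffuse slowly and CAS misses weak binders. For ranking fractions, liquid CAS read at 630 nm is better, with sample blanks and a check for precipitation. For hydrolysates, a ferrozine competition assay is a useful companion, though it measures ferrous rather than ferric binding.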